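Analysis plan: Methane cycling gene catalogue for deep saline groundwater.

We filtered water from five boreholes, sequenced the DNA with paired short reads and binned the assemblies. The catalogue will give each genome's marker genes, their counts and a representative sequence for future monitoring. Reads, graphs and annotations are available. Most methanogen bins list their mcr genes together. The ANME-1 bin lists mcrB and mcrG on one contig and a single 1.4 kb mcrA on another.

Rationale. The ANME-1 entry will be curated from raw contigs, because counting annotations could miss a locus and make a truncated gene our representative. Some ANME-1 carry both a roughly 1.7 kb mcrA beside mcrBG and an isolated copy about 300 bp shorter. Their similarity may interrupt assembly, leaving an operon remnant that receives no gene call.

Primary checks. We will record the distance from every mcr gene to its contig ends. Sequence on both sides of the short gene will exclude clipping by a boundary. We will examine those flanks for XerC/XerD-type tyrosine integrases and note any COG4090 genes.

Most importantly, all DNA from mcrG to the contig end will be extracted, regardless of annotation, and compared with full-length ANME-1 McrA by six-frame translation. Very short remnants will be aligned as nucleotides.

Verification. Any remnant and the short gene will be positioned on a complete reference. Complementary spans, disregarding assembler overlap, will favor one gene. Shared spans with different neighbors will indicate two loci. We will inspect the graph and reads crossing each junction, and compare the contigs' coverage and taxonomic affiliation to assess misbinning.

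Reporting rules. An integrase-flanked short gene together with a remnant beside mcrBG will be entered as a probable mcrBGA operon interrupted by assembly and a separate truncated mcrA. A short gene that reaches its contig edge and complements the remnant will be entered as plausibly one split gene. Where the sequence after mcrG is insufficient, the count will be marked unresolved, whatever the bin's quality scores.

Limits. The two-copy arrangement is documented only in a few ANME-1 metagenome-assembled genomes, so we will seek PCR or long-read confirmation before choosing a representative. Copies will be labeled by genomic context, since truncated versions form no single clade. We will assign the short copy no function and infer no loss of methane oxidation from it.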